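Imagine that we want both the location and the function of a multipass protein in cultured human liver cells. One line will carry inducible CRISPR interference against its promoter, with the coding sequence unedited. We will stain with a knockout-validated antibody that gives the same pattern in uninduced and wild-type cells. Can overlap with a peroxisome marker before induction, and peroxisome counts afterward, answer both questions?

Start from what produces the signal. An antibody reveals the position of whichever molecule it binds. When that molecule is a degron fusion, its position can mislead even in healthy cells, as happens with one putative Toxoplasma transporter. Such a design calls for comparison with a separate small-epitope knock-in.

Here the coding sequence is unedited, so the molecule being stained is the native protein. CRISPR interference reduces transcription and attaches nothing to the product. The knockout validation ties the signal to this protein, and the matching wild-type pattern shows that the uninduced line is representative. It follows that the images report the native distribution, and a tagged line would have no fusion artefact to resolve.

The usual procedure therefore applies. Co-stain uninduced cells for the protein and the peroxisome marker, and assess their overlap. Induce repression, confirm that the protein falls, and compare peroxisome counts with those in similarly treated cells carrying a non-targeting guide. Confirm any defect by rescue and an independent knockdown. Use this one line for both location and function.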